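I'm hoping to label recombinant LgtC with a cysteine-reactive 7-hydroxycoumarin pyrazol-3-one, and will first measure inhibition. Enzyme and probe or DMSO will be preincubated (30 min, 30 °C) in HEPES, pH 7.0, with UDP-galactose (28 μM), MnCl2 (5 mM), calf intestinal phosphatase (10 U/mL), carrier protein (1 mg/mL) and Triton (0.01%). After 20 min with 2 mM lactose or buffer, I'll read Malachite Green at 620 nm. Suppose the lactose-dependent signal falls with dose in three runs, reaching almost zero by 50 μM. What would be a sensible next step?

My signal depends on LgtC releasing UDP and the phosphatase releasing phosphate, so I first wonder whether the probe could be hitting the phosphatase. At 10 U/mL, its nominal capacity is about 10 mM per minute, whereas LgtC can average at most 1.4 μM per minute from this much donor. Even allowing a roughly hundredfold penalty for neutral pH and dilute substrate, the probe would have to abolish nearly all that activity. The phosphatase has no catalytic cysteine, so that seems unlikely.

Could the probe spoil the colour? Hydroxycoumarin absorbs in the ultraviolet and violet, far from 620 nm, and the matched wells without lactose remove any additive background. Suppressing colour development almost completely at 50 μM would be surprising. A pyrazolone might bind metal, but it cannot appreciably deplete 5 mM manganese. DMSO is matched, and Triton and carrier protein make inhibition by aggregates less likely.

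The carrier itself might bind probe or, if it is albumin, consume some through its free cysteine. At roughly 15 μM albumin, that could shift the apparent potency, but it would weaken inhibition rather than create it.

I would read this as real LgtC inhibition and move on to testing covalent labelling. I'd incubate LgtC with about 50 μM probe without carrier or thiol reductant, then run denaturing SDS-PAGE and image fluorescence at mildly alkaline pH before fixing, alongside DMSO and cysteine-blocked controls. Intact mass spectrometry would confirm the adduct and its stoichiometry. A few wells containing UDP and probe without LgtC would cheaply confirm the readout in parallel.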